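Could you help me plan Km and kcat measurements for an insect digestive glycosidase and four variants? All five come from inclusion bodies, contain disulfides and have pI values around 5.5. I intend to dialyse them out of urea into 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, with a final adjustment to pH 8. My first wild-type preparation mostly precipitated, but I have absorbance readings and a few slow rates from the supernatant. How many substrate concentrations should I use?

Use about eight, spanning 0.2 to 5 times Km, but sort out folding first. Since kcat = Vmax/[E], any soluble, misfolded protein counted in [E] makes a variant look slow.

Your final pH adjustment may be costing you folded enzyme. Left alone, arginine base takes that buffer to around 10–10.5, which can be part of how it prevents precipitation. This is thinly documented, so check with wild type.

Bring phosphate and NaCl to pH 8.0, then add arginine at 8.71 g/L. Keep one portion as it is, recording its pH when cold, and acidify others to 9 and 8. Lower the urea in stages, using fresh solutions, and dialyse small samples at 0.5 mg/mL or less in separate cold baths, overnight and then for another 6–12 hours in new buffer. Pick the condition yielding the greatest total activity at a single assay pH.

Confirm that choice on each variant, and look for oligomers on a non-reducing gel. Try an aliquot in storage buffer, then exchange promptly to limit deamidation. Collect your kinetics from those preparations.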